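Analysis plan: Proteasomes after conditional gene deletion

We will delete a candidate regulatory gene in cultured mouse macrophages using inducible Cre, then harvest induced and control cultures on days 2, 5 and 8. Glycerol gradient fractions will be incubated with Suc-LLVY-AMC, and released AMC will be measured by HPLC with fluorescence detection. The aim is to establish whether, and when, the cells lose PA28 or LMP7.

The primary endpoints will be PA28β and LMP7 immunoblot signals in every unfractionated lysate, corrected for loading and divided by the same day's control. Onset will be the first harvest at which a band falls beyond replicate scatter. PA28β alone cannot exclude selective PA28α loss or defective docking.

Cleavage will be secondary, because measuring AMC more precisely does not make it specific to either protein. The peak can survive PA28α/β removal almost intact. LMP7 is replaced by β5, with published effects ranging from decreased through unchanged to increased activity, and that conflict is unexplained.

Because the evidence is limited and differs among laboratories, we will first process wild-type, PA28-deficient and LMP7-deficient macrophages through this HPLC workflow. Relative activity will equal summed peak AMC divided by the control sum. Any threshold, and its direction, will come from these controls, although gradual depletion may not mimic a knockout.

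Normal activity will never overrule a reduced band. A clear decline in both PA28 and activity will prompt core α-subunit blots to look for an additional defect.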